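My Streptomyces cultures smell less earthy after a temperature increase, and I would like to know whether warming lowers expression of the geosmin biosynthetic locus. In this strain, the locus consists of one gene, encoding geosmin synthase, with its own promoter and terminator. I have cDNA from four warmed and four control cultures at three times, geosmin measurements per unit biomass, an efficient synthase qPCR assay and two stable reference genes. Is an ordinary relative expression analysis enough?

Yes. One assay can mislead when it stands in for several genes in a cluster, since those genes may react differently. Your locus contains just the synthase, so you are already measuring everything you asked about.

Subtract the average reference Cq from the synthase Cq in each sample. At each time, take the control mean of those values minus the warmed mean to get the log2 fold change. Calculate confidence intervals using cultures as the replicates, show the geosmin measurements alongside, and report the result as the response of geosmin synthase expression.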